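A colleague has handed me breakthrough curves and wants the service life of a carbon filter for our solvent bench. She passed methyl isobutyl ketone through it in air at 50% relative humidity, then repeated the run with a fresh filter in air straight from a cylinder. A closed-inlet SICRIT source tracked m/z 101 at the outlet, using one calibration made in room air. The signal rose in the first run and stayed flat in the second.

I cannot turn that flat trace into a long service life, because the source may have been blind at 101. With only ppm water, the main reagent can become m/z 29, probably N₂H⁺. Its proton transfer releases PA(ketone) − PA(N₂), a proton affinity difference of roughly 320–350 kJ/mol. Nearly all MH⁺ can fragment, leaving a spectrum like its collision-induced one without any collision energy. Switching to the NO⁺ adduct is unlikely to rescue the measurement.

I will bypass the filter and scan the dry feed from m/z 10. Seeing 29, 30 and 32 in the blank, then small fragments and hardly any 101 with ketone flowing, would show the problem. That check matters because the evidence for this behaviour is limited.

For the repeat, I will add water-bubbled air after the filter, making up about three quarters of the inlet flow, so the carbon stays dry. After at least eight minutes, I will calibrate at that fixed humidity and correct for dilution. Only those curves will go into the lifetime estimate.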